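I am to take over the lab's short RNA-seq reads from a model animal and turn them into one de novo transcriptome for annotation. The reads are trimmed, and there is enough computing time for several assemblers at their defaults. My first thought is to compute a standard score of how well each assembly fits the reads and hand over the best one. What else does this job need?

I need a second score, because picking one would largely pick my winner. In model animals and plants, RSEM-EVAL and TransRate order assemblers almost oppositely on average. A complete assembly does well under RSEM-EVAL despite heavy duplication, and a lean one does well under TransRate despite fragmentation.

Labs' results differ and the scores sometimes agree, so I'll check my candidates under both, with identical reads and a 200-base contig minimum. A shared leader can stay. If either leader falls low on the other list, I need two more measurements.

For full-length recovery, I'll count genes almost entirely covered by a single contig, since pooling contigs would hide breaks. Given a good annotated genome, rnaQUAST does this and also counts false joins, which can slip past either score. For redundancy, I'll compare duplicated BUSCOs (conserved genes expected once) and TransRate's fraction of uncovered bases. Real isoforms and paralogs add duplication, so I won't set a cutoff.

I'll report both scores and, if they conflict, try the least redundant of my most complete assemblies for annotation.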